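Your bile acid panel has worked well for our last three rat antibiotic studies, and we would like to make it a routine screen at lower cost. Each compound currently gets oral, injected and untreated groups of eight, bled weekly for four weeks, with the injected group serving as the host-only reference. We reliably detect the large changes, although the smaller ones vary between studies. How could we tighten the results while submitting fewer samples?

First, stop treating the injected group as host-only. Even renally cleared antibiotics like vancomycin can lower secondary bile acids when injected repeatedly, possibly reaching the gut through bile, so subtracting that group can hide microbial effects. Recheck both routes against untreated rats in your three studies.

I'd keep eight per group but submit only baseline and week four, halving 96 samples to 48. Bank the other bleeds, and check that this would have caught the same changes. Screen with oral and control groups (32 samples), share concurrent controls across compounds, and add injection for hits. Give each route its own vehicle control, and check fecal drug levels and flora before calling an effect host-only.

To tighten results, fix bleed time and feeding state, spread groups across cages, adjust for baseline and include the same pooled plasma in every batch. Choose a few endpoints beforehand, such as the log secondary to primary ratio, and repeat any small change that would affect a decision.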